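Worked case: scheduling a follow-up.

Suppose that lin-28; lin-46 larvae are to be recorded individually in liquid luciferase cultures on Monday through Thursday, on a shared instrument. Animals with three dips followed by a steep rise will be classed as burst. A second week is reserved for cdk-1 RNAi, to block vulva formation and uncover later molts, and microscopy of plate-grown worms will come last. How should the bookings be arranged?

The second experiment depends on a diagnosis made from an indirect signal. Where different faults can look alike on an instrument, a remedy chosen from the readout alone may target the wrong one. Removing the vulva helps when animals really burst, as let-7 mutants do. Here it could waste a week, while a fourth molt already in the records goes uncounted.

For reasons still unknown, a rise replacing a dip can accompany failure to shed the pharyngeal cuticle. It proves neither bursting nor immediate death. Move the microscopy to the end of the first run, stopping after the rises, and use animals from the wells, since these mutants look normal on agar. Match each to its trace and include normal-trace animals. Book the RNAi, with an empty-vector control, only if differential interference contrast shows vulval extrusion. If it shows old cuticle attached at the mouth, record a defective fourth molt.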